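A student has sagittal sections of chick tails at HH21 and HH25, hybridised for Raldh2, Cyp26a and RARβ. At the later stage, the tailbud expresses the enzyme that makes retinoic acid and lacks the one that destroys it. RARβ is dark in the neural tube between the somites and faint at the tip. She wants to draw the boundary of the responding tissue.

As a sketch, write stain = background + probe efficiency × local gene responsiveness × signalling. Dark trunk staining establishes probe efficiency. A faint tip still leaves two unknowns, responsiveness and signalling, so it cannot fix the boundary. In the late chick tailbud, RARβ's responsiveness is the small term. She should therefore probe for Crabp2, which carries DR1/DR2 response elements instead of DR5 and does respond there. Blocking signalling shrinks the product but leaves background, which gives the check: tailbud staining must fall with RAR and RXR antagonists relative to vehicle.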